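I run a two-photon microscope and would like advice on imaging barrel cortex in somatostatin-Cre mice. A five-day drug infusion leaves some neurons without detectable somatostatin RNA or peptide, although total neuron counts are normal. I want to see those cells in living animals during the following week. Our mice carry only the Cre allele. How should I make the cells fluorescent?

Most people would start breeding in a reporter, but newly somatostatin-negative neurons may still contain enough Cre to activate a virus. At your intended injection time, stain infused and control cortex for Cre alongside somatostatin peptide, and separately alongside its RNA. Look for a higher marker-negative fraction among Cre-positive cells, with stable Cre totals. If you find it, promptly inject a Cre-dependent fluorescent herpes simplex vector and image about three days later. Keep all labeled cells and classify them afterward. Retention is unproven in your preparation, so inject earlier if Cre is missing.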